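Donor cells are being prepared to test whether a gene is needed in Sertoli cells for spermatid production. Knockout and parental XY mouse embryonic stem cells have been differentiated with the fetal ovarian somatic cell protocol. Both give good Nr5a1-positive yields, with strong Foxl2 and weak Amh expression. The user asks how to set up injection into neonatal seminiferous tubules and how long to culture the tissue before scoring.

**Likely problem:** Both donor populations are ovarian-like, despite being XY. If injected now, both could fail, revealing nothing about the gene.

**Fix:** Differentiate again, retaining the early CHIR99021 and preferably using 10% KnockOut Serum Replacement. From day 4, inhibit WNT with 20 μM IWR1 in medium that still contains 20 ng/mL BMP4 and 2 ng/mL FGF9. Do not reduce IWR1 to the familiar 2 μM or rely on extra FGF9. Although BMP promotes ovarian fate in embryos, it does not need blocking here.

**Check:** Collect Nr5a1-high, Sox9-high, PDGFRα-negative cells around day 8, since day 6 is too early. Stain for AMH and PAX8, because Pax8-positive supporting-like cells also express Sox9.

**Then proceed:** Inject the sorted cells into the tubules, selectively ablate host Sertoli cells, and culture for five to seven weeks. Score spermatids within donor-lined tubules, and do not expect mature sperm. Functional evidence rests on one cell line, so establish that your parental cells support spermatids before interpreting any knockout failure.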